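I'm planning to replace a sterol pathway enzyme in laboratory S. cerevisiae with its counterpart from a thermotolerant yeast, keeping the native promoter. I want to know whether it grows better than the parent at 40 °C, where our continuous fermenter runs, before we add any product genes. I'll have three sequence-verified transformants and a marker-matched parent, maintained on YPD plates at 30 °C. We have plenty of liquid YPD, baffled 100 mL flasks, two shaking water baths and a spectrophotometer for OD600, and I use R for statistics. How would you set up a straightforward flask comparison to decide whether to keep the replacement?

Your fermenter needs cells that keep dividing at 40 °C indefinitely, whereas a single flask gives you only five or six doublings. Cells raised at 30 °C arrive with working enzymes, finished membranes and a reserve of steryl esters, which can support the first several divisions even if sterol synthesis falters in the heat. By the time that inheritance is diluted and heat damage accumulates, the glucose may be gone. The main risk is therefore a tie, or an early advantage, that would not hold in continuous culture. I can't say how long the carryover lasts, but twenty generations should remove it comfortably.

Sterols in YPD are unlikely to mask a difference, because aerated S. cerevisiae takes up very little. Sterol synthesis does need oxygen, but dilute cultures in baffled flasks will have plenty, so your result will apply to an aerated process. Three transformants and a marker-matched parent adequately cover stray mutations and marker effects.

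I would run the comparison as serial transfers. Grow three separate starters of each of the four strains at 30 °C, inoculate 20 mL of YPD at OD600 0.05, and shake at 40 °C, keeping each replicate set of four in the same bath. Dilute into prewarmed medium before the OD passes about 1, using smaller inocula overnight, for roughly 30 generations or until growth fails. Over the last two passages, take at least five readings each, fit log OD against time in R, and compare slopes by strain with replicate set as a block. Keep the replacement if all three transformants sustain faster growth than the parent, beyond replicate scatter, or keep dividing after it stalls.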